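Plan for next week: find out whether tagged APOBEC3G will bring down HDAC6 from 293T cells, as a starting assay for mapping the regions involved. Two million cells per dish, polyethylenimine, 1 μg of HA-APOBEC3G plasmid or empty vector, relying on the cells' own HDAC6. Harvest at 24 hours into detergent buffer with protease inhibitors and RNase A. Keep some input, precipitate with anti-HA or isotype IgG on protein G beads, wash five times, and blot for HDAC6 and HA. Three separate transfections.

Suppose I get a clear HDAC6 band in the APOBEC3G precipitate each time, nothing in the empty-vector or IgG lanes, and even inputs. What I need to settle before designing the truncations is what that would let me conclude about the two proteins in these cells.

The detail that matters is the RNase A. APOBEC3G binds RNA avidly and sits in large ribonucleoprotein complexes, so it can bring down proteins that merely share an RNA with it. Could HDAC6 be one of those passengers? That would require the connecting RNA to survive digestion throughout lysis and precipitation. Short protected stretches can persist, but RNase A works well in ordinary detergent buffers and breaks up these large assemblies. A clear band after treatment makes simple RNA tethering an unlikely explanation.

The other controls cover the usual sources of a false band. The empty-vector lane shows that anti-HA does not recover HDAC6 by itself, and the IgG lane shows that HDAC6 does not just stick to antibody or beads when APOBEC3G is present. Even inputs exclude a difference in available HDAC6, and three transfections establish reproducibility. HDAC6 also runs well above the antibody heavy and light chains.

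I could therefore conclude that HA-APOBEC3G expressed in 293T cells specifically associates with endogenous HDAC6 in their extracts, and that the association withstands RNase treatment. As with any co-immunoprecipitation, this means that they share a complex, without establishing direct contact. Mapping the regions needed for that association does not require more.

Go ahead with the truncations, using the same tag and RNase-containing buffer. Include full-length APOBEC3G in each run, and compare the HDAC6 signal with the amount of each HA fragment recovered.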